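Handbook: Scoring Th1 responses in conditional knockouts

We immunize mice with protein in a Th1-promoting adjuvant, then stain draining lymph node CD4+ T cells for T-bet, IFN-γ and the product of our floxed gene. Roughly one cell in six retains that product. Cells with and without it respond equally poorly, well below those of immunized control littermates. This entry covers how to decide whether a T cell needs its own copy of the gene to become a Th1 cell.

IFN-γ helps induce the cells that make it. When most cells cannot contribute, undeleted neighbors may fail too, concealing an intrinsic requirement.

1. Make chimeras with equal amounts of congenically marked mutant and wild-type marrow, to supply more competent cells. Immunize after at least eight weeks.
2. Confirm that wild-type cells respond strongly, because this approach is extrapolated from limited Th2 evidence. Otherwise, reduce the mutant share.
3. Compare donors within each mouse, where signals are shared. Persistent mutant failure shows an intrinsic defect, while recovery suggests an environmental one.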